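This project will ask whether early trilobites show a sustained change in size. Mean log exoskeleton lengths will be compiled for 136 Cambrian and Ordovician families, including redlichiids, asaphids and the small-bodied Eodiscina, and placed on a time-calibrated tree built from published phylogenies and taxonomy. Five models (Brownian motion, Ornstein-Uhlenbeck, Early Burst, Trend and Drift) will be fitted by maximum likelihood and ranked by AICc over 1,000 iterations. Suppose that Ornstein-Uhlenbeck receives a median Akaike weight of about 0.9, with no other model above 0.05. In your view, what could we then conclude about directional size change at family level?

You could conclude that there is no support for sustained directional size change at family level, with sizes better described as varying around a stable central value.

Ornstein-Uhlenbeck carries at least eighteen times the weight of either Trend or Drift, after penalising extra parameters. The tiny, uncertainly placed Eodiscina might affect the fit, but they make up only a handful of the 136 families. Misplacing them could somewhat inflate the estimated pull towards the centre, yet is unlikely to conceal a trend running through all the rest. Being small and confined to the Cambrian, they would, if anything, favour an apparent increase through time. Keeping them in is reasonable.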